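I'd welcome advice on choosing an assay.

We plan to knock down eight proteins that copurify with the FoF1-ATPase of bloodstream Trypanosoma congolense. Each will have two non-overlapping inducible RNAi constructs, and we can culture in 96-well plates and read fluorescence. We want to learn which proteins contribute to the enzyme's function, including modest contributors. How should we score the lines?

Off-target silencing is what most people would query, but agreement between your independent constructs will largely answer that.

Think instead about detecting a modest loss through the health of a whole cell. Any component present in surplus can decline substantially before the process it serves slows. Yeast with faulty recycling of a protein carrier still deliver cargo to their peroxisomes, for example, and the defect shows only when the carrier is made scarce.

Your surplus may be the ATPase. In bloodstream T. brucei, growth and mitochondrial dye staining can withstand over 90% loss of a subunit. If your species is similar, those tests would eliminate real contributors.

You therefore need a challenge, and the best choice isn't obvious. In T. brucei, inhibiting the enzyme with oligomycin separates strong knockdowns from controls only about twofold. Inhibiting the ADP/ATP carrier that supplies it, with carboxyatractyloside, can separate them tenfold or more. The evidence is narrow and the mechanism unproven, so first pilot both on a viable knockdown of a known subunit, alongside parental cells.

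If the advantage holds, induce for about four days, adjusting by immunoblot. Titrate carboxyatractyloside downward from millimolar levels in ten threefold steps, read resazurin, and divide uninduced EC50 by induced EC50. Confirm hits by blue native blot, and blot for the carrier too.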